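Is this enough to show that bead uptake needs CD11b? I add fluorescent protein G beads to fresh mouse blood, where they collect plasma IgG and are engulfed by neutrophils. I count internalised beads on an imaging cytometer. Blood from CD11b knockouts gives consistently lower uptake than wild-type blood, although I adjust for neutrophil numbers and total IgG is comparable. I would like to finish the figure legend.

Not yet, because each sample coats your beads with its own antibodies. A lifelong knockout may carry a different subclass mixture at the same total concentration, and poorer coating alone could explain your result.

Wash away the plasma and resuspend both genotypes' cells in one pool of IgG-depleted, complement-active serum. Add the same amount of one polyclonal IgG batch to each, then add beads. Run your original assay alongside.

If knockout uptake stays lower, a direct CD11b role gains support. If it catches up, CD11b is dispensable under those conditions, though a small contribution remains possible.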